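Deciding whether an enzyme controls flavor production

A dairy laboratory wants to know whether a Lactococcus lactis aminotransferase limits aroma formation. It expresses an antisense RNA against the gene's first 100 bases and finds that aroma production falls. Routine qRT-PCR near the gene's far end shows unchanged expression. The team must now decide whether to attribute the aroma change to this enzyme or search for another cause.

A transcript can be depleted where antisense binds while its downstream portion remains abundant. The unchanged signal therefore cannot exclude this enzyme. Before searching elsewhere, remeasure with one primer inside the targeted region, near +20, and one outside, near +180. This pair requires continuous message and, unlike an internal pair, cannot amplify the antisense or its plasmid. A drop upon induction supports knockdown and keeps the enzyme a candidate. Because evidence for such local loss is sparse and mixed, check by running both amplicons on the same cDNA.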